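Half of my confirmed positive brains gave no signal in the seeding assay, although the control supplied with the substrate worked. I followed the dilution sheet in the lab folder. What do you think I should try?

Try diluting them further first. Assuming this is RT-QuIC, concentrated brain homogenate inhibits the reaction, so strong positives can look negative. The supplied control shows that the substrate and reader work, but doesn't test your sample preparation.

Run two failed brains, one that worked and a negative brain at tenfold dilutions from 10^-3 to 10^-8 of tissue, in quadruplicate. For prions, a usual setup is 2 µL of seed per 100 µL reaction, diluted in PBS with 0.1% SDS and N2 supplement. Also spike the working control into each failed sample at your original dilution.

These are the causes to consider, likeliest first:

1. Inhibition is the cause if the spike fails or signal appears on dilution. Clear the homogenates at about 2,000 g for two minutes and adopt the dilution that works.
2. The sheet may be wrong for your material. Check whether it counts 10% homogenate as 10^-1 or as neat, and whether its diluent matches the supplier's protocol.
3. There may be too little seed if the spike works but the dilutions stay flat. Homogenise a fresh piece from an affected region, and check for fixation or formic acid treatment.
4. The substrate may not suit the strain, especially if failures share a diagnosis. Bank vole PrP detects a broad range.

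If they remain negative, check those same homogenates by proteinase K western blot.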